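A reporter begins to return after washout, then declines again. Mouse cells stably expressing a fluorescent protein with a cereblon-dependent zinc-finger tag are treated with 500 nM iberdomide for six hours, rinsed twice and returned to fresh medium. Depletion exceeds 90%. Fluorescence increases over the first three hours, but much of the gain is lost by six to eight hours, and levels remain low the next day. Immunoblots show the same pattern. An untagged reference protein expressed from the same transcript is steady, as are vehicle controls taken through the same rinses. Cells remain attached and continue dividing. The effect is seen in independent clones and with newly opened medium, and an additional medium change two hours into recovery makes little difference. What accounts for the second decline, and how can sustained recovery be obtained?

The dose is most likely too high. After 100 nM iberdomide or more, a sensitive reporter can rise and fall again despite an extra wash, so try about 10 nM. Retained drug is the likely but unproven cause: rinsing lets the reporter start returning, then drug held in the cells or on the culture surface leaks back and restarts degradation. A super-degron tag can respond to a nanomolar or less even with wild-type mouse cereblon, so 1% carryover from 500 nM can suffice. The blots, reference protein and vehicle controls argue against an optical artefact, reduced expression or handling stress.

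With that tag, 10 nM for six hours should deplete almost as fast, leaving slightly more protein, and allow lasting though often incomplete recovery. Your line may differ, so also carry 1, 3 and 30 nM through washout, going lower if its cereblon is humanised. Read before treatment and at 0, 3, 6 and 24 hours after washout, against identically washed vehicle controls. Take the lowest, shortest exposure that depletes adequately and whose later values hold near or above the three-hour value.

If it still relapses at the lowest useful dose, more washing may help. Wash three or four times with warm, serum-containing medium, allowing five to ten minutes each time for drug to diffuse out. Detach the cells, pellet them twice and replate in new plastic with a generous volume. Change the medium at roughly one, two, four and eight hours, and follow recovery for 24 to 48 hours. You can drop steps once it holds.

To test for retained drug, collect medium eight hours after washout, spin out any cells and put it on untreated reporter cells for four to six hours, alongside medium from washed vehicle controls. Depletion shows that active drug has returned, and a small iberdomide dilution series will estimate how much. To locate the source, dose and rinse a cell-free well identically and test its medium too. Activity there implicates the plastic, whereas a second decline in cells moved to a fresh plate implicates the cells.

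If the transferred medium is inactive, drug may still be acting within the cells. Try competing it off with a cereblon ligand that you have checked does not degrade your tag. If recovery remains poor, switch to a less potent degrader such as pomalidomide, which may wash out more readily, provided it depletes your reporter in these mouse cells.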